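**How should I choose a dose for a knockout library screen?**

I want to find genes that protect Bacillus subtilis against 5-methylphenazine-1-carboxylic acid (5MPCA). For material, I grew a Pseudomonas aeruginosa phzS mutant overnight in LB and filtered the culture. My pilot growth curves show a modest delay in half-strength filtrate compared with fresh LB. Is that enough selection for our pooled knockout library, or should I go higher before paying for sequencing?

**Best answer**

Settle the source before the dose. Blocking PhzS ought to trap its substrate, but overnight supernatant from a phzS mutant can contain almost no 5MPCA. Your screen could simply find genes for coping with other Pseudomonas secretions. Labs report mixed results, and the evidence covers few conditions, so check your batch as in step 5. If it lacks the compound, switch producers.

1. Constitutively express phzA-G, phzM and phzS frameshifted at nucleotide 998 from a low- to medium-copy plasmid in Escherichia coli K-12. Keep that nearly complete allele, since leaving phzS out is untested. Sequence the plasmid and retransform a fresh host.
2. Make matching empty-vector, phzA-G-only and intact-pathway controls.
3. Shake all cultures overnight in LB at 30 °C. Yield drops without selection, so retain the antibiotic if your library tolerates it, and equalize carryover.
4. Spin at 7,000 × g for five minutes, then filter at 0.22 µm.
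5. Mix a clarified sample 1:1 with methanol for positive-mode LC-MS. Search within 10 ppm of m/z 239.0815 for 5MPCA and 211.0866 for pyocyanin. The controls should have no 5MPCA. Redness alone proves little.
6. Just before dosing, bring every filtrate to 5 mM dithiothreitol, because reduction boosts activity. Titrate the reductant and test it alone on your Bacillus too.
7. Repeat your pilot with twofold dilutions against equally diluted control filtrates, which account for spent nutrients. Expect to need half-strength to undiluted material. Aerate well, since activity requires oxygen.

Choose a dose that partly inhibits growth relative to those controls, and include a control-filtrate arm in the screen. Describe your hits as affecting sensitivity to a mixture of 5MPCA and its spontaneous red derivatives, known as pyorubin.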